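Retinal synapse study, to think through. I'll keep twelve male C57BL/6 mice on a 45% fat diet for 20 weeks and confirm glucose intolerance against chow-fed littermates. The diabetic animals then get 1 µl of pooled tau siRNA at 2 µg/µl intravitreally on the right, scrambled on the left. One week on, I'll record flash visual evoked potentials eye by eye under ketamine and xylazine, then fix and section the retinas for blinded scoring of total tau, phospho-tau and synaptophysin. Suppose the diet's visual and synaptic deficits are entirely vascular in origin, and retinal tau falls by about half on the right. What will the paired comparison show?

Both eyes share the same diet, circulation and anaesthetic, so a vascular deficit should affect them about equally. A difference requires something specific to the tau siRNA.

One candidate is harm from losing normal tau. To distort the comparison, halving tau for less than a week would have to impair axons or synapses measurably. That is unlikely, because half remains, other microtubule-associated proteins overlap in function, and even mice lacking tau have fairly mild neuronal phenotypes.

The injection is a larger insult. One microlitre is roughly a fifth of the mouse vitreous volume, and 2 µg of duplex is about 150 pmol, giving roughly 25 µM initially. A pressure spike and some innate immune activation are plausible. However, the pressure should settle within minutes to hours, against a seven-day wait, and the left eye receives a matching injection of RNA. These effects should mainly add scatter or depress both sides. Any RNA escaping into the body is diluted thousands of times, making appreciable knockdown in the left eye unlikely.

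The right retina should therefore show about half the total tau and probably a broadly similar fall in phospho-tau, with little change in their ratio. Synaptophysin and evoked potential amplitude and latency should show no systematic difference between eyes, with both remaining impaired. The lower phospho-tau would reflect less available protein and would not indicate rescue. This outcome would fit a vascular, tau-independent deficit, although it would not by itself prove one.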